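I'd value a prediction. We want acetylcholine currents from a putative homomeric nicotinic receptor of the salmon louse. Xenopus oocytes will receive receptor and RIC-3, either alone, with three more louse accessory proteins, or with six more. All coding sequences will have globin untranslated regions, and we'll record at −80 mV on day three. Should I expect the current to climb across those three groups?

Your groups grow by whole blocks of helpers, so a steady climb supposes that each newcomer is at worst harmless. Yet a cell given large amounts of selected assembly factors may build receptors less well, and it has only so much translation to share among messages. Which of these matters more is unsettled.

With a poorly expressing nematode receptor, current can appear with one extra helper and fade to nothing in a large pool. I can only suspect the same of a crustacean receptor, but your series skips the place where that peak would lie. You could see three nearly flat groups and reject six proteins, one of which works.

Don't count on a climb, then: more helpers can mean less current, and a dead pool leaves each member an open question. Give each of the six its own group on top of receptor and RIC-3, including any presumed partners. Reasonable starting values are 12.5 ng per cRNA in 50 nL, 100 µM acetylcholine and 12 to 15 oocytes per group, compared on the same day. Verify the leader in a second batch and build on it one protein at a time, dropping any that fails to improve it. Should a combination do worse, bring the leader up to the same total RNA with an unrelated cRNA. A similar fall would point to overload.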